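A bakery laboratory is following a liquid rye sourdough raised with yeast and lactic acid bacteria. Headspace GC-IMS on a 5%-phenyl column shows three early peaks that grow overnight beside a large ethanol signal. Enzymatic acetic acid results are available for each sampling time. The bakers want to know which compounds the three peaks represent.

The natural first move is to match an acetic acid standard in retention and drift time. But consider how peaks arise. Acetic acid, ethyl acetate and diacetyl all elute early on this phase, and their ions can drift alike. Together, the two aromas can imitate three acid peaks. Meanwhile, the acid largely stays dissolved, and in dairy even 700 mg/L can go undetected. Neither a match nor an assay therefore proves detection.

It follows that you must map positions by running all three compounds and ethanol separately. Overlap varies between laboratories, so sourdough on your instrument needs its own check.

A real acid peak must also follow acid concentration. Spike the dough at matched pH, or run a low-yeast dough containing at least as much acetic acid. If the peaks fail to grow or appear, tentatively reassign those matching your aroma standards, report the acid enzymatically, and seek GC-MS confirmation.

Finally, overlapping signals need separating. For diacetyl and the acid, try a drift tube near 120 °C or a polar column, then rerun the standards.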